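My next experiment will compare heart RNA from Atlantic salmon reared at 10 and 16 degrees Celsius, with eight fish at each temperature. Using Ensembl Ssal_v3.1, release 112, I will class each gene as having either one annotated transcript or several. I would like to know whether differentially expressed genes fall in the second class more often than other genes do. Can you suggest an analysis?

An ordinary comparison of proportions will do. Transcript counts in this annotation stop at ten, which matters when someone averages them or plots their distribution, since a ten has to be read as "at least ten". You are only separating one from several. A gene listed with ten belongs among the several however many more it has, so the ceiling cannot change any cell of your table.

1. Count distinct transcript IDs for each gene in the full GTF, and assign the two classes. Do this before filtering transcripts by abundance, so that the classes describe the annotation and not what you happen to detect in heart.

2. Run the differential expression analysis as usual, with the expression filter and false discovery threshold chosen beforehand.

3. Take as your comparison group the genes that passed the same filters and were tested, but were not significant. Genes silent in heart had no chance of entering your list and should not be in the background.

4. Make a two-by-two table of significant or not against one transcript or several. Calculate the proportion with several in each group, and obtain an odds ratio, confidence interval and p-value with Fisher's exact test.

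5. Account for expression, since well-expressed genes are easier to call significant and may also be more fully annotated. Split the tested genes into bins of mean expression, build the same table in each, and combine them with a Cochran-Mantel-Haenszel test.

6. Plot the two proportions and report the adjusted odds ratio. Use the word "annotated" in the class labels, because a gene with one listed transcript may produce others.

Go ahead with your two classes, and count the genes listed with ten in the "several" class like any others.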